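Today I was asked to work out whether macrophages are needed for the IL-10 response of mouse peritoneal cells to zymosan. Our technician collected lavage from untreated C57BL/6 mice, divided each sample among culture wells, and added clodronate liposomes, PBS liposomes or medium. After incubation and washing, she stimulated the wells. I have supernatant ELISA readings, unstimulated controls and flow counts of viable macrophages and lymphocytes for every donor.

My first question is which cells the drug could have reached. When these liposomes are injected into a mouse's abdomen, they drain into the circulation. Even 0.0625 mg, which removes cavity macrophages without obvious neutrophil recruitment, destroys most Kupffer cells in a day and seems to thin the omental population. TIM4-negative newcomers then make liver counts look restored. With injected animals, I would need tissue sampling and an independent test before assigning an effect to the cavity.

Here the liposomes went into wells after the cells had left the mice. No liver or omentum was exposed, and neither can contribute to these supernatants. The ordinary comparison is sound.

I will confirm from the flow counts that macrophages fell and lymphocytes stayed viable. Then I will compare zymosan-induced IL-10 between clodronate and PBS-liposome wells, paired by donor, averaging replicate wells first. The medium wells will show whether liposomes themselves alter the response. If killing was selective and IL-10 falls, I will report that the response in these cultures depends on macrophages.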